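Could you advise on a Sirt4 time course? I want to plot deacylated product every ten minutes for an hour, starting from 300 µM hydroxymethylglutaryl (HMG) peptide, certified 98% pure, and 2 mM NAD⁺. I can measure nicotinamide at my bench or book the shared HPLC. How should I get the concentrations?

Most people would query peptide quality, but your certificate covers that.

Consider instead whether your readout collects more than you mean to count, since every extra contribution inflates the answer. Gels exaggerate mouse telomere length that way, because the measured fragments carry adjoining DNA too. Your nicotinamide would include any NAD⁺ split without deacylation, making the curve too steep.

HMG peptide stimulates precisely that reaction in Sirt4, so subtracting a no-peptide blank won't fix it. Whereas acetyl peptide gives about one product per nicotinamide, HMG gives around 0.4, though that estimate is tentative.

Book the HPLC. Quench each time point, including zero, with an equal volume of 0.5% trifluoroacetic acid, and quantify both peptide forms against standards. Measure blank-corrected nicotinamide alongside. If the ratio of product to nicotinamide stays steady, multiply future bench readings by it.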